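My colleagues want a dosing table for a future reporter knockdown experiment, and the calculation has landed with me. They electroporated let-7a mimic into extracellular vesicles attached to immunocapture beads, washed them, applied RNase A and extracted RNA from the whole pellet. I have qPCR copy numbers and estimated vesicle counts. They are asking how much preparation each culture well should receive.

Dividing copies by vesicles would credit the vesicles with every molecule in that pellet. The beads hold mimic too, and RNase does not clear it all. I could greatly overstate the payload and recommend far too little material.

The table must wait for a preparation blocked before cargo addition. I will ask for a five-minute, room-temperature incubation of the vesicle-bearing beads in poly(A) at 25 µg/mL, followed by mimic with the carrier still there. Matched portions should receive no pulse, 1 kV/cm or 3 kV/cm. Blocking makes the measurement cleaner, whereas the stronger field is what may increase uptake. Support for these values comes from a single system, so I also want an unblocked no-pulse portion to show whether the block helps here.

After adjusting for recovery, I will subtract blocked unpulsed copies from blocked pulsed copies to estimate what electroporation added. That excess should vanish with detergent plus nuclease, or I may be counting aggregates.

Even then, my doses will be provisional. Elution and functional delivery are unproven, so we must remeasure cargo in released vesicles and test knockdown directly.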